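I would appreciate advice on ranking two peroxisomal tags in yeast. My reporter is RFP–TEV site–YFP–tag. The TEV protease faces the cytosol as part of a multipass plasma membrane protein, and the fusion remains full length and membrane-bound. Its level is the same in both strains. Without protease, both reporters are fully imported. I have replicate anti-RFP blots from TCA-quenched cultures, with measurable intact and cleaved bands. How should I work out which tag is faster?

Use your blots. Band ratios become misleading when a soluble protease can accompany folded cargo into peroxisomes and continue cutting, and that situation calls for imaging where RFP ends up. Your protease is fixed in the plasma membrane, so it cannot make the trip, and imported reporter is protected.

For each lane, subtract background and divide the intact signal by the sum of intact reporter and free RFP, using exposures in the linear range. Average the replicates. With protease levels matched, the tag with the larger intact fraction imports faster.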